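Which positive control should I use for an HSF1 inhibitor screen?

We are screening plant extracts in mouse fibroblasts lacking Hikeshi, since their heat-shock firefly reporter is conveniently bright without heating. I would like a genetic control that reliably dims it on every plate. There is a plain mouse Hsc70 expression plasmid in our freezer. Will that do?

Give it a classical nuclear localization signal first, or your control may get brighter. Without Hikeshi, even abundant Hsc70 stays mostly outside the nucleus, away from HSF1. It can still reach firefly luciferase, a cytoplasmic client, and may keep it active longer. The added signal lets importin-α/β carry the chaperone to HSF1.

The brightening is known only from one human knockout line, and its cause is unconfirmed. Titrate both versions in your fibroblasts, and adopt the nuclear one if it lowers both luminescence and Dnajb1 mRNA.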